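Clair3 exists to find small DNA differences, including those that separate nearly identical bacteria. I've been reading that its strict setting throws out calls it regards as mixed, and that some sound calls land in that category, nobody knows why. If a shared variant is lost from only some isolates, a difference appears from nowhere.

My other reading was on membrane complexes. Insisting that protein A captures B and that B also captures A excludes real subunits, possibly because the antibody can't reach one tag. The mechanisms are unrelated, but both procedures record "failed my test" as "isn't there".

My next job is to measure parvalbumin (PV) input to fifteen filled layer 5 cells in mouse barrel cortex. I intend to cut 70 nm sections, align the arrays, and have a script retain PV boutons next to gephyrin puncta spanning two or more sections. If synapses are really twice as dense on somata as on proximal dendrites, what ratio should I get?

My script has an automatic rejection too, and it will distort a comparison if one side fails more often. Gephyrin is my reciprocal capture, and the compartments are my unequally affected isolates. It is undetectable at a fifth to a third of somatic PV synapses, compared with about a tenth on dendrites. A true ratio of 2 would read around 1.5 to 1.8. My two-section minimum probably lowers that further, since many somatic puncta occupy just one section.

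I'll rewrite the script to look for synapsin-containing PV boutons within 0.15 µm of GABA-A receptor α1 on the cell, and vary the thresholds. I can't assume that α1 catches everything, or borrow a correction. I'll shift the receptor channel to estimate chance matches, subtract those, and divide by separate somatic and dendritic detection rates measured against electron microscopy.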